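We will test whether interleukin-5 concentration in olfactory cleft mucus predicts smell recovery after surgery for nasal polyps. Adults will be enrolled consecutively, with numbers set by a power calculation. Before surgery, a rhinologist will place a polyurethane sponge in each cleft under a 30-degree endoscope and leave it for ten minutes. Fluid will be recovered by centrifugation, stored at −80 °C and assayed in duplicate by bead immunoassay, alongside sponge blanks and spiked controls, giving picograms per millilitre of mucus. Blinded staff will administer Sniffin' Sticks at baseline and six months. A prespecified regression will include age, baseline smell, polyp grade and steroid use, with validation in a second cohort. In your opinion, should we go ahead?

Sample volume is the first thing I would weigh. A sponge left for ten minutes should yield roughly tens to a hundred or so microlitres, and bead assays need about 25 to 50 microlitres per well. Two clefts should therefore usually support duplicates, with modest dilution for scant samples. Interleukin-5 in eosinophilic polyp disease is plausibly in the tens to hundreds of picograms per millilitre, against detection limits of a few. Some patients with little type 2 inflammation will fall below the limit, but they will still be correctly placed at the low end.

The sponge might fill before ten minutes, or collect different amounts in different patients. That would matter if you reported mass per sponge, but you are measuring concentration in directly recovered fluid, so filling simply caps the volume. There is also no lavage to introduce an unknown dilution. Irritation could draw in some watery secretion, although a fixed collection time limits that variation, and the predictor only needs to work as it is actually sampled.

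Adsorption to polyurethane and interference from viscous mucus could both matter at these low concentrations. Your spiked controls and sponge blanks are the appropriate checks on recovery and background, and degradation at −80 °C should be slow relative to the study.

Large polyps may restrict access, so that some fluid comes from the polyp surface. Endoscopic placement reduces this risk, and polyp grade is in the model. Steroids and baseline smell, which could each relate to both interleukin-5 and recovery, are also included. Six months allows postoperative swelling and crusting to settle, and the second cohort will show whether the prediction holds up.

I would go ahead as planned. I am reasonably confident that none of these risks would materially distort the answer, although interleukin-5 may turn out to add little to the clinical predictors.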